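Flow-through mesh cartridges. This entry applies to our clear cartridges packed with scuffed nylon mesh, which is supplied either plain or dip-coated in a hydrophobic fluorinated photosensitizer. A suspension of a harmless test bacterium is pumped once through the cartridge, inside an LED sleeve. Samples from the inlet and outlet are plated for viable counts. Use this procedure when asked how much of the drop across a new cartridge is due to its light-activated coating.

1. Run coated and plain cartridges with the sleeve on and off, at least in triplicate. Each mesh needs its own dark baseline because coating replaces the surface that cells touch.
2. Match roughness, packing, flow, oxygenation, temperature and sampling times, since these affect capture or killing.
3. Calculate L = log10(inlet count / outlet count), so that independent losses add.
4. Calculate the effect as [L(coated, on) − L(coated, off)] − [L(plain, on) − L(plain, off)]. The second bracket removes light and heat damage.
5. Do not simply subtract the plain cartridge. A fluorinated coating can nearly eliminate the loss seen on rough polymer, despite being hydrophobic, so that subtraction can understate killing.
6. If the coated dark loss is negligible and the plain runs agree, credit essentially the entire drop to photosensitization. Record the plain loss separately.
7. Repeat the coated dark run for new organisms or fouled mesh, because evidence for reduced adhesion covers only one strain and coating. If the loss is substantial, recover and plate retained cells and compare total survivors, since captured cells may be alive.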